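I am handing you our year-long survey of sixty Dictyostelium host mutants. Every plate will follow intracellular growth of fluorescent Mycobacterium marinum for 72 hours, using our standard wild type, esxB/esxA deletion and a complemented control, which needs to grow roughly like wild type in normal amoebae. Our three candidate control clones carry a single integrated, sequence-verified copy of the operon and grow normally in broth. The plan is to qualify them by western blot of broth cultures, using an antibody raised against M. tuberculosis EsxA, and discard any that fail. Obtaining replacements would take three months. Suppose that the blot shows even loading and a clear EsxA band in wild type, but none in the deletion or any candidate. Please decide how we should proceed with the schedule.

The rule says to discard all three, at a cost of three months. But what I need is a control that grows like wild type in amoebae, so I should work out how much a blank lane says about that.

Could the tuberculosis antibody simply miss the marinum protein? The band is present in wild type and absent from the deletion, so no. Loading is even, the sequences are verified, and normal broth growth argues against sick clones. Three independent accidents also seem unlikely. These clones probably share a real shortage of EsxA in the sampled material.

What they have in common is the construct. Integration restores the genes, but it also moves them, presumably to a phage attachment site. I know that the native pair sits downstream of other ESX-1 genes, whose transcription can contribute to its expression. A correct single copy elsewhere could make much less protein, and an antibody against another species' version might lose that amount below its detection limit. Broth also need not reflect expression inside a phagosome.

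Would so little be enough? Wild type makes EsxA abundantly, but nothing here shows that intracellular growth needs that abundance. A small supply might support enough secretion to damage the vacuole, after which more would add little. The detection threshold and the rescue threshold have no reason to coincide. The construct could also be silent, and the blot would look identical. I think rescue is quite plausible, though not certain enough to stake a year of plates on it.

The survey's own assay separates these possibilities in 72 hours. I will keep all three clones and infect normal amoebae with them, beside wild type and the deletion, at the survey's dose in three independent runs. That takes about two weeks. If a clone tracks wild type and clearly outgrows the deletion, it becomes our control despite its blank lane, and the survey starts straight away. Only if all three fail that test will I spend the three months on replacements.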